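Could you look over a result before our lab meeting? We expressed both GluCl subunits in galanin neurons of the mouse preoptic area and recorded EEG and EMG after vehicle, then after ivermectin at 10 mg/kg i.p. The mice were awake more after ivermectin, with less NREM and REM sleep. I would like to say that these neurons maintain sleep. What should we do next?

That claim would credit the neurons with a pattern that 10 mg/kg ivermectin can produce without any functional channel. Draw no conclusion about them yet. Repeat at 5 mg/kg, first confirming that it silences your cells and spares sleep in mice given the same surgery but only the β subunit. The window seems narrow, since 2.5 mg/kg may leave sleep unchanged even with both subunits, and these doses rest on limited evidence. Then subtract the controls' ivermectin-minus-vehicle change from that of your experimental mice, and test that difference.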